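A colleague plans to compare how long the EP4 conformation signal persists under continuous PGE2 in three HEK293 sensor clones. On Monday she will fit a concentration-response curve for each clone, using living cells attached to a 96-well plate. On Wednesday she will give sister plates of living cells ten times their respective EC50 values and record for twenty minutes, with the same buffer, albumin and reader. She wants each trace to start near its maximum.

A hasty review would wrongly send her off to raise her doses, on the grounds that EP4 potency can drop between assay formats. That drop occurs when cells are permeabilized or broken into membrane fragments. In HEK293-derived cells, PGE2 then becomes roughly 5- to 25-fold less potent at the EP4 sensor. Not every lab gets the same result, so anyone making that move should compare ten times the intact-cell EC50 with a saturating dose in both preparations, and refit the curve if the disrupted one responds but falls short.

Her cells, however, are intact on both days. The buffer, albumin and reader also stay the same, and each clone is dosed from its own curve. Monday's EC50 values therefore describe the preparation she will use on Wednesday. For a curve with a Hill slope near one, ten times the EC50 gives 10/11 of the maximum, or about 91%, which meets her aim.

She should run the time courses at the doses she has planned.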